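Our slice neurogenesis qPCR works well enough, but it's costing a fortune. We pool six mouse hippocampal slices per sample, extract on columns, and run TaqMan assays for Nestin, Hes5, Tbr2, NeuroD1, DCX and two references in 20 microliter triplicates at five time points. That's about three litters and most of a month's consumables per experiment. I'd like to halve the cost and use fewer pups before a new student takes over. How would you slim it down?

I'd switch to 10 microliter duplicates, pool two slices instead of six, and drop NeuroD1. The first change cuts master mix and probe use by two thirds, and the second could bring you from three litters to about one. Keep the other TaqMan assays, since they already work and the student will inherit a validated method.

Bulk NeuroD1 can stay near baseline in cultured postnatal slices while granule cell production collapses, so it could mislead the student. Check your old runs for flat NeuroD1 alongside falling DCX. DCX and Hes5 follow the decline in untreated slices, though they understate it. With drugs, confirm any apparent rescue by counting BrdU/Prox1 cells.

Two slices should usually give enough RNA for six genes. Use a micro column, elute in about 14 microliters, and reverse transcribe 100 to 200 ng in a 10 microliter reaction. Dilute the cDNA fivefold and load 2 microliters per well. Tbr2 and Hes5 at late time points are the likeliest to run short, so aim to keep them below about 32 cycles.

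Smaller pools are noisier, so give each pup's slices to all five time points, balancing septal and temporal levels. One pup yielding ten to twelve good slices then supplies a whole time course, and five or six pups give you real biological replicates. Take them from at least two litters, sharing spare pups with colleagues, and save on technical wells before cutting animal replicates.

Before committing, rerun some old cDNA in the smaller format, then compare two-slice and six-slice pools at your first and last time points. Look for similar delta Cts, tolerable scatter and duplicates within about 0.3 cycles. If the small pools struggle, use three slices, which still halves the tissue.

For further savings, check your old data for a time point that never changes the conclusion, as dropping one saves a fifth of the extractions too. Keep a freshly cut baseline and a sample around day 3, since much of the decline happens between them. Duplexing a primer-limited VIC reference with a FAM target saves wells once checked against singleplex. SYBR is worthwhile if you expect many more experiments or new genes, but needs fresh validation. I'd keep both references, because culture can shift either.

Freeze a large pooled cDNA in aliquots as a plate calibrator, and have the student reproduce its Cts as their first run.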